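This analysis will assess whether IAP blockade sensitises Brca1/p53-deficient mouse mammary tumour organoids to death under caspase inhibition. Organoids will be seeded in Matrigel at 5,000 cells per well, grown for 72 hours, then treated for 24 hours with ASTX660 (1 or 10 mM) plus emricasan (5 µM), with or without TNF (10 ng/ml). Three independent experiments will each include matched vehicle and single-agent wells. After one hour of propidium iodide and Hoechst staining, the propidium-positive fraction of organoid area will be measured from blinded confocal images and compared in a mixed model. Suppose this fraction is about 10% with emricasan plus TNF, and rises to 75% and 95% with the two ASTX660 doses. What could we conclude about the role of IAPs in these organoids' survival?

We could conclude nothing specific about IAPs from this result, because 1 and 10 mM ASTX660 are far too high for the killing to be attributed to its intended targets.

ASTX660 antagonises cIAP1/2 and XIAP at nanomolar concentrations, and low micromolar doses are normally ample in culture. Both planned doses should saturate these targets, even in Matrigel, so the rise from 75% to 95% would more likely reflect added toxicity than more complete blockade. At 10 mM, roughly 5 mg/ml, precipitation and off-target damage are likely. Even a 100 mM stock would bring 1% and 10% DMSO into the wells, the latter being toxic in itself. Propidium iodide enters any cell with a damaged membrane and cannot distinguish these effects from necroptosis.

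The vehicle and single-agent wells would reveal whether the solvent or drug kills alone. However, even extra death in the combination could come from off-target stress sensitising the cells to TNF.

We will therefore check whether mM was written for µM. If the doses really are millimolar, we will replace them with a titration from about 10 nM to 10 µM at a constant 0.1% DMSO and confirm cIAP1 loss by Western blot. A similar rise in that range, with little death from ASTX660 alone, would indicate that IAPs protect these organoids when caspases are inhibited. Rescue by a RIPK1 or RIPK3 inhibitor would support necroptosis as the route.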